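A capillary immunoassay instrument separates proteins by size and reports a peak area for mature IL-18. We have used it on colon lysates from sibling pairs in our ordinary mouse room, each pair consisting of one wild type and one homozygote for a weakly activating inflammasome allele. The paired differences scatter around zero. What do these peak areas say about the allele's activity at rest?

Write each peak as S = f(m, g), with microbial stimulation m and genotype g. Commensals drive IL-18 high in both siblings, so the difference D(m) = f(m, mutant) − f(m, wild type) can be undetectable. Pairing equalizes m but leaves it large.

Now set m to zero. Wild-type IL-18 nearly disappears, so D(0) approximates whatever the mutation sustains alone.

Therefore, rederive the line germ-free, run both genotypes beside normally housed pairs, and estimate D(0) − D(m). A clearly positive value supports masking. Evidence for this behavior is limited, so test that contrast in your own line.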